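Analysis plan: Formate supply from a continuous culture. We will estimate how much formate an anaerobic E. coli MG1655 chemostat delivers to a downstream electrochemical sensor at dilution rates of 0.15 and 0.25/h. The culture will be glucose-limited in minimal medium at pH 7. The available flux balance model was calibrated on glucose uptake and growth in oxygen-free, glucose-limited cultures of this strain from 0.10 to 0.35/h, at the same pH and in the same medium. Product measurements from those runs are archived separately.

The model's ATP maintenance parameters will be used unchanged. They would need replacing if they had been fitted aerobically, because fitted maintenance absorbs any excess ATP that a model credits to respiration. The combined growth-associated and non-growth-associated cost is about 70 mmol/gDW/h in fast aerobic growth, against roughly 20, with little dependence on growth rate, in fermentation. Here the calibration cultures were themselves oxygen-free. They also share the planned substrate and limitation and bracket both target rates, so there is no aerobic cost to remove.

For each condition, we will close oxygen uptake, set growth equal to the dilution rate and minimize glucose uptake. We will record formate secretion and its range across equally optimal solutions. Multiplying that flux by the expected biomass concentration and working volume will give delivery in mmol/h.

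Evidence on maintenance is mixed between laboratories, so the round figures above will not serve as acceptance criteria. The analyst should instead check predicted acetate, ethanol and formate rates against the archived measurements and report any discrepancy alongside the estimates.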